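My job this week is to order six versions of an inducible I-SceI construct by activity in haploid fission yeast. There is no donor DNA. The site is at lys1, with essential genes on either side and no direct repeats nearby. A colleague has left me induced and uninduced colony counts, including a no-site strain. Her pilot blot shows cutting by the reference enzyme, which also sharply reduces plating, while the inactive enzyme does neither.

Survival would mislead me if the break were near a dispensable chromosome end, where cells can lose the tip, degrade inward to a repeat, and recombine to gain a new end. My site has essential genes on both sides, so neither fragment can be discarded, and the pilot confirms that cutting kills.

I can use the counts as usual. For each construct, I will divide induced by uninduced colony-forming units, then divide by that ratio for the no-site strain. The construct with the lowest survival is the most active.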